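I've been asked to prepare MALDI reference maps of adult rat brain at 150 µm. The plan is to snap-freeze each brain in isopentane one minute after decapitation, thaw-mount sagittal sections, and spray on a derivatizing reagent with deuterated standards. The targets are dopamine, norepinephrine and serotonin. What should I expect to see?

This tissue will reach the slide with working enzymes, which makes me pause. Stored material can drift away from its original state, as protein-coated assay beads do in the refrigerator, probably because their proteins are unstable. Labile neuropeptides suffer badly under this very protocol: peptidases cut them despite rapid freezing, so those brains need heating at 95 °C first.

For that to mislead me, though, my targets must change appreciably during handling. None of the three is a peptide. They have their own degrading enzymes, but with freezing at one minute, their signals show no clear difference from those in heated brain. Their metabolites would be another matter, and those aren't on my list.

I therefore expect the familiar anatomy, with dopamine strongest in the striatum, norepinephrine prominent in the hypothalamus, and serotonin in the raphe region. I'll snap-freeze at one minute as planned, derivatize, and normalize each transmitter to its deuterated standard.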